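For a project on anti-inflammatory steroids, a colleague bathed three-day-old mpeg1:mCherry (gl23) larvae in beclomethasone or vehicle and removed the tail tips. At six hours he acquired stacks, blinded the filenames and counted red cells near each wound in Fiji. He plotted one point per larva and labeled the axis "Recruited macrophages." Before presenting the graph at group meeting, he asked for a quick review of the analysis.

Counting every mCherry cell is where nearly anyone would start, since mpeg1 is generally regarded as a larval macrophage marker. However, gl23 is also expressed in a portion of neutrophils. In fish that also carry mpx:GFP (i114), these make up about a seventh of all labeled cells at a six-hour tail wound, enough to raise a macrophage count by roughly a third. A steroid that held back only neutrophils could thus lower the points on his graph.

The blinding is good practice, but neither that nor a nuclear label or finer segmentation can reveal which red cells are neutrophils. I recommend relabeling the current axis "mCherry-positive cells" and repeating the experiment this way.

1. Cross gl23 with i114 and use offspring that have both transgenes. This is the essential change.
2. Capture red and green through the tail's full thickness. Use siblings with a single reporter to choose thresholds and rule out bleed-through.
3. Count within the same boundaries each time, from the end of the caudal vascular loop to the cut.
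4. Work in slices, since projections merge overlapping cells. Assign red-only cells to R, green-only cells to G, and cells filled by both colors to D. Green inclusions alone do not move a cell out of R.
5. Plot R as macrophages and G + D as neutrophils for each fish.
6. State D/(R + G + D) for both treatments. D/R gives the proportional error of counting red alone.

He may wonder whether D cells are macrophages that ate neutrophils. Their even cytoplasmic color argues against that, and a brief movie should show them moving faster and straighter, with rounder bodies, than R cells. A steroid effect worth publishing also deserves confirmation in a csf1r line, with pigment cells omitted.

He should not rescale the old counts. The expected overlap is thinly documented and depends on the lines, being just a couple of percent with mpeg1:GFP and mpx:mCherry.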